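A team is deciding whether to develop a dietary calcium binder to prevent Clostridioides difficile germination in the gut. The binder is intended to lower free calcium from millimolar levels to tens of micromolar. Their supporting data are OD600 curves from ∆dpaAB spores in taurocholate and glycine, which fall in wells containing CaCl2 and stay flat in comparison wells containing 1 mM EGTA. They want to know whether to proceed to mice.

**1. Which feature of the comparison wells matters most?**

They contain millimolar EGTA, which drives free calcium far below the binder's target. This removes both the co-germinant signal and the low-micromolar calcium that germination appears to need, probably as a cofactor. The binder would leave that trace, so the flat curves cannot predict its effect.

**2. What should the team measure before deciding?**

They should compare no added calcium with millimolar CaCl2 in untreated buffer containing 0.2% taurocholate and 50 mM glycine. Even a 10–15% OD decline in an hour can be real, so they need a ∆cspC settling control and confirmation by microscopy. Germination without added calcium would mean the binder might slow germination but is unlikely to abolish it under these conditions.

**3. How can they investigate the flat curves?**

They should separately titrate 0–50 µM EGTA, concentrating on 2–10 µM. At the lowest blocking dose, they compare nothing, EGTA, equimolar CaCl2, and both. Rescue, even if partial, supports a trace requirement if calcium alone does not stimulate. It falls short of proof, since EGTA captures other metals too.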